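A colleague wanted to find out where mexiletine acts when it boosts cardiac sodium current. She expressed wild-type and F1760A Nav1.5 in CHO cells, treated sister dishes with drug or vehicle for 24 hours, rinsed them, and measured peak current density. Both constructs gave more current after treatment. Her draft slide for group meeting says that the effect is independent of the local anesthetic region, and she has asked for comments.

Test Y1767A before making that claim. F1760 governs acute block, but mexiletine's slow enhancement persists without it and is lost when Y1767 is replaced, so her result leaves the region in play. She should repeat the same treatment and washout with Y1767A beside wild type, calculate each construct's drug-to-vehicle current density ratio, and test the construct-by-treatment interaction, nesting cells within transfections. A mutant ratio near one, with wild type clearly higher, would implicate the region. It would fall short of proving binding, since the substitution might also change folding or gating.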